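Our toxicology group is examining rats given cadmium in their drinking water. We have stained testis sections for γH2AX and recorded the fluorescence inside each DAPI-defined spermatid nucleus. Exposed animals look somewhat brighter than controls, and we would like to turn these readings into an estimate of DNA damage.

Co-stain with an acrosome marker and look for γH2AX overlap in individual confocal planes. The reason is geometric: acrosomes touch nuclei, optics blur the boundary, and so any acrosome-bound antibody counts as nuclear. Such binding is only suspected in mice, where round-spermatid observations are inconsistent, so test your rats directly. Primary omission and sex-body staining would look normal either way. It follows that you should score DAPI minus the dilated acrosome at stages with overlap, and full nuclei otherwise. Elongation itself brings true γH2AX, so compare equivalent steps.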